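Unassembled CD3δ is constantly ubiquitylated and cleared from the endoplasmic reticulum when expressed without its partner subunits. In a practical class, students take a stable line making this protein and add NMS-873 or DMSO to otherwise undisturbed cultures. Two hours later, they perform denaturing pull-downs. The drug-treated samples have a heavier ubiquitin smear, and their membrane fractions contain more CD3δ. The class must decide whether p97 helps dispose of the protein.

**Question 1. When can a drug that blocks conjugate removal weaken a ubiquitin smear?**

This can happen when a p97 or proteasome inhibitor precedes a stimulus that triggers rapid ubiquitylation. Older conjugates probably soak up the free ubiquitin needed for the response. After UV, for example, a repair protein can pile up on chromatin yet be less modified. Labs disagree on how widely this occurs, so check such experiments against a stimulated vehicle control.

**Question 2. Does that concern alter the reading here?**

No. CD3δ is modified constantly, and the cultures were otherwise undisturbed. There was no later burst to suppress. Trapping conjugates already passing through the pathway is a standard use of the inhibitor, and the result supports p97-dependent removal.

**Question 3. How should the class finish the analysis?**

They should keep the treatment, divide each background-corrected ubiquitin signal by recovered CD3δ, and express it relative to DMSO across repeats. A cycloheximide chase showing slower CD3δ loss with NMS-873 would strengthen the conclusion.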